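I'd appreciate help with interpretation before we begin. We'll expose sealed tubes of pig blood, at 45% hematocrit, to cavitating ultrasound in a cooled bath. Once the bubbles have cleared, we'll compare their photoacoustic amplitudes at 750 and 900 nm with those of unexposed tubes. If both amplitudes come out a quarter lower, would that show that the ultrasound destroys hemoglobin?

You would be inferring damage to a molecule from a treatment that also breaks its container. In crowded suspensions, losing the containers can itself weaken a light-driven signal, possibly by changing how light scatters through the sample.

Cavitation ruptures red cells, so perfectly sound hemoglobin could be counted as destroyed. For pig blood that is a suspicion, but a strong enough one to block your conclusion.

Concentrated human blood loses roughly a quarter to a third of its near-infrared amplitude at 30% lysis with its hemoglobin conserved. Measure the lysed fraction in your exposed tubes from supernatant hemoglobin and spun hematocrit. Then reproduce that fraction by mixing unexposed blood with its clarified freeze-thaw lysate, matching total hemoglobin and saturation. A similar drop would leave no need to invoke destruction. Test that separately with absorption spectra of fully lysed, diluted samples.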